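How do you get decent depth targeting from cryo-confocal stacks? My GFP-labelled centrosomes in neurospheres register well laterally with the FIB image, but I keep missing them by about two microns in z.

A consistent two micron miss most likely comes from refractive index mismatch. With an air objective looking into ice, features appear shallower than they are. Measure the centrosome's depth below the local surface and multiply by about 1.3 as a starting point, or somewhat more at high NA. An apparent depth of 6 µm is really about 8 µm, which would leave your lamella too high. Check that your software isn't already correcting this, since surface beads won't reveal it.

The next candidate is a poorly constrained registration. Use eight to ten beads surrounding the target at varied heights, fit their centres in 3D, and leave each out in turn to test its predicted position. Also check for an axial offset between the bead and GFP channels using multicolour beads, and allow for any platinum added after imaging. Finally, the sample can shift or sag during milling, which stress relief cuts and fresh registration help with.

To separate these, plot your signed error against target depth. An error that grows with depth suggests refraction, a constant one suggests a channel or surface offset, and scatter suggests weak registration or movement.

For the next attempt, take stacks at about 300 nm steps, with a reflection channel to locate the surface, and fit a Gaussian to each centrosome. Mill a slab 4 to 5 µm thick around the corrected position, cut small reference notches, and image it again. With little ice overhead, the remaining error is much smaller. Register to the notches and thin around the new position.

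If you have an integrated fluorescence microscope, check again at 2 µm, 1 µm and 500 nm, keeping the illumination low to avoid devitrification. If the targets lie tens of microns deep, serial lift-out is the better fallback, because you can image every section and thin only those containing a centrosome.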